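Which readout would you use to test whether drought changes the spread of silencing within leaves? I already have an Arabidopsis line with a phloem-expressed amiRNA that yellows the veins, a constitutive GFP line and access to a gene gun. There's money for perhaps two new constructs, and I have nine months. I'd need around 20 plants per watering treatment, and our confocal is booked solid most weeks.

Start with the width of the yellow zone in your existing line, measured on a flatbed scanner. It handles 20 plants per treatment easily and needs no confocal. However, it partly reflects phloem delivery, which drought can alter and which can mask changes in local spread.

1. Start withholding water at about two weeks, then hold pots by daily weighing at roughly 35% of soil water capacity, against 80% for controls, for 10 to 14 days. Randomise positions and run it three times.
2. Scan two stage-matched leaves that developed during treatment, since old yellowing persists. Measure half-maximal width across secondary veins blind in Fiji, averaging per plant.
3. Clear some leaves and convert width to cell numbers, because drought shrinks cells and can mimic reduced spread.
4. Measure amiRNA and target mRNA, and include wild type, since drought can alter production and leaf colour.

I'd spend one construct on your amiRNA under the epidermal ATML1 promoter, so that yellowing requires movement into the mesophyll. Scan the yellow fraction of the rosette. Its behaviour under drought is uncertain, so compare mesophyll/epidermis amiRNA ratios between treatments too. Start now, as usable lines take five or six months.

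Make the second a cell-restricted reporter to check that the promoter's domain stays put. If drought pigments obscure the yellowing in your first run, make an amiRNA against GFP for your GFP line instead, which needs only a fluorescence stereomicroscope.

Keep the gene gun for a small follow-up with free GFP in wild type. It tests general permeability, but wounding and altered turgor make it a poor primary drought assay.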